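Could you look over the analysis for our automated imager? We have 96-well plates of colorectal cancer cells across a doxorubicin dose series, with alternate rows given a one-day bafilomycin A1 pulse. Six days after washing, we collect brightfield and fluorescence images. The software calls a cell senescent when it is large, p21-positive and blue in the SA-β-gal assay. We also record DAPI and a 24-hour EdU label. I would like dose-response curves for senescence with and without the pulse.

SA-β-gal staining can stay near zero for a week after a bafilomycin pulse while other senescence features persist. Your classifier requires blue cells, so it could flatten the pulsed curve even if no senescent cells were lost.

1. Delete the SA-β-gal condition. Call cells positive when they lack EdU and exceed the untreated 95th percentiles for area and p21.
2. Estimate DNA content from integrated DAPI intensity, taking untreated G1 nuclei as 2C. Check that segmentation keeps giant cells whole, and verify with propidium iodide cytometry on sister wells.
3. Plot the imaging score and the share above 4C, each also as cells per well. Slower diploid regrowth can inflate percentages. Favor the imaging score at doses producing little polyploidy.
4. Add secreted IL-8 and VEGF per cell, a death assay and a regrowth plate.
5. Compare your new calls with blue staining. Broad agreement in unpulsed rows, with only the stain failing in pulsed rows, points to interference.

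Make that last comparison carefully, because evidence beyond one line and dose is thin.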